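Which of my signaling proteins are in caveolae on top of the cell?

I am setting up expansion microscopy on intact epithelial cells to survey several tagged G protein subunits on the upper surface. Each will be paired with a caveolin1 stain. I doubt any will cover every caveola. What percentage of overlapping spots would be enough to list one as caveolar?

No partial percentage suffices. In STED of fibroblast bottom membranes, an overexpressed dynamin2 mutant largely at clathrin sites can rival genuinely caveolar tagged EHBP1, at around a fifth. Your surface may give different numbers, so measure its baseline.

Add a clathrin channel. Score several hundred caveolae far from clathrin, over several cells, against same-sized membrane patches without caveolae and equally far away. Try 150 nm between edges, in pre-expansion units.

Shortlist subunits that clearly beat the patches, and list them as caveolar only once endogenous staining and correlative electron microscopy agree.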